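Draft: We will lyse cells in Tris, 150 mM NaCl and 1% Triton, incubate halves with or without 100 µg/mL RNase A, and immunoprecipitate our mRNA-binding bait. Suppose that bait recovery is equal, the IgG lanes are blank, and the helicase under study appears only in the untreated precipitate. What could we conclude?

Comments: Digesting an assembled complex raises the question of access, because enclosed targets can be spared. In this buffer, some ribonucleoproteins keep their RNA-linked partners, probably by packing too tightly for RNase to enter. That error requires a partner that stays bound, though. Yours would have been released, showing that the RNA that matters was within reach. You could conclude that the association depends on RNA, with no higher-salt digests.

1. Keep the buffer as drafted, and incubate and wash both halves identically.
2. Normalise helicase to bait in about four independent experiments.
3. Report reproducible loss as an RNA-dependent association.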